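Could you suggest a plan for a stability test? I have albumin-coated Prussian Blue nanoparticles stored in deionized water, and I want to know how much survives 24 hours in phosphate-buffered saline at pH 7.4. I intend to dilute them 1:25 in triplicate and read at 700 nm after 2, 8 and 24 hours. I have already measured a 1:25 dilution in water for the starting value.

Take your starting value in the saline instead. At pH 7.4, the absorption band shifts toward shorter wavelengths and drops by roughly a fifth within seconds. This change is reversible, but your water reading would count it as decomposition.

Blank with particle-free saline, mix each replicate into saline already at the assay temperature, and read at 700 nm within a minute. Real breakdown takes hours, so you will miss little. For each replicate, calculate percent remaining as 100 × A(saline, time t) / A(saline, time zero). Keep the water dilution only as a separate stability control.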